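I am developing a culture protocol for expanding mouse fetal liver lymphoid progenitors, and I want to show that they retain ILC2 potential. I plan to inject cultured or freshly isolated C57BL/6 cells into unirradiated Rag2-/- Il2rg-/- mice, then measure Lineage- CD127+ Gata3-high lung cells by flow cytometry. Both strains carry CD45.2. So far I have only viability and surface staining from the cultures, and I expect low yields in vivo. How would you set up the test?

Score only cells that also express ST2 and CD25, and set that gate against uninjected hosts. Rag2-/- Il2rg-/- lungs may already hold a small Lineage- CD127+ population, partly Gata3-high but negative for those two markers. With your low expected yield, it could make an exhausted culture look competent. This rests on descriptive staining that some labs do not reproduce, so look for it in your own animals.

Run three matched groups, receiving no cells, fresh progenitors or cultured progenitors, and stain them together. Count Lineage- CD127+ Gata3-high RORγt- ST2+ CD25+ cells, recording both frequency and number per lung. The assay is working if uninjected mice have virtually none and fresh progenitors give an obvious population. Cultured cells pass when their recipients are clearly above the uninjected level.

Seek separate evidence of engraftment, such as B or T cells if your progenitors can still make them. If possible, start the cultures from CD45.1 embryos, which settles origin although you must still show maturity. Without a label or genotyping, Gata3-high cells lacking ST2 and CD25 leave your question unanswered.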